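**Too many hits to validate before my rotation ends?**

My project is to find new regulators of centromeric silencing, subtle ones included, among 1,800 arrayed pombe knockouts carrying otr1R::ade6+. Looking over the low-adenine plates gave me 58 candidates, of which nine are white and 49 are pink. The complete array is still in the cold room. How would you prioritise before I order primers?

**Best answer**

Forty-nine of your 58 are pink, and that is where colour performs poorly. White is a good lead, but moderate growth without adenine is roughly fourfold more enriched for known silencing genes than pinkness is. Pin all 1,800 onto adenine-free PMG and read them when sir2Δ outgrows wild type. Rate growth from 1 (strong) through 2 (intermediate) and 3 (slight) to 4 (wild type). Pursue every 1 and 2, with no colour filter or pink quota. Support for this cutoff is limited, so check where your known silencing mutants fall.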